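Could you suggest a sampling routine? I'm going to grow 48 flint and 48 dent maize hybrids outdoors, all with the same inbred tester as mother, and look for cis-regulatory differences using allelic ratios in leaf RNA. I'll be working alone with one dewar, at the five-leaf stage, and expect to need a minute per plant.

Start with what you're dividing by: a control assumed to behave like the thing measured, under circumstances that vary between samples. When a control reacts in its own way, the quotient moves and the numerator gets the blame. Yeast workers score DNA repair as colonies from a cut plasmid over colonies from an intact one. In one mutant the intact control can itself fail, probably because of its telomere repeats, making repair look better than it is.

Your control is the tester allele, and your circumstances include an hour and a half of changing light and warmth. The alleles probably don't always respond alike, so finishing the flints first could produce false differences of either sign.

Allelic ratios remain sensitive to collection, enough that genes tracking sampling order can outnumber those separating populations. Sow each flint beside a dent in randomised blocks, and sample both before moving on. Write down every tube's order, time and position. Then model the log ratio with group, block and a smooth curve for order. Don't count on that curve to rescue groups taken back to back, because they stay confounded until you collect again, interleaved.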